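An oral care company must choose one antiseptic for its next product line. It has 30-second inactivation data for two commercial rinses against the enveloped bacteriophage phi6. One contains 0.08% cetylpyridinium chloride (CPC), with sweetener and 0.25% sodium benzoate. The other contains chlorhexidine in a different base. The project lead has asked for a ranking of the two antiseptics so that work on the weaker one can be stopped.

Measure each antiseptic alone before ranking them. The need for this follows from how a rinse produces its number.

Suppose, as a simple model, that the titer falls as N = N0 × exp(−kt). The log reduction is then L = log10(N0/N) = kt/2.303. With a base that kills nothing, write k = f × k0, where k0 is the rate for the unformulated active and f describes how the base changes it. At equal times, the two rinses give L1/L2 = (f1/f2) × (k01/k02).

The product ratio therefore equals the ratio for the actives only if both bases have the same f. Here that is doubtful, because benzoate depresses CPC activity, perhaps by encouraging micelles to form. A loss of a log or two could reverse the order and make the company abandon its better candidate.

Each unknown calls for a step.

1. To see where f may be low, inspect both ingredient lists, starting with aromatic or hydrophobic anions. From mM = 10,000 × percent (w/v) / molecular weight, the first rinse carries about 17 mM benzoate against 2.4 mM CPC.
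2. To separate k0 from f, assay each active alone at its product concentration, then with each suspect, alongside the rinses and preferably their bases. Equalize pH, soil and exposure.
3. To fix t, remove the antiseptic promptly, as with a size-exclusion column. Establish the usable range from phage recovery and residual toxicity to the host bacteria.
4. To obtain L, take N0 from identically processed controls. An excipient that lowers L beyond replicate noise is antagonistic. When both treatments leave no plaques, dilute them or shorten t.
5. To test completeness, compare each reconstruction with its rinse. A mismatch suggests more interactions or a different active concentration.

The benzoate evidence is modest and supplies no f for phi6. Until these measurements exist, rank only the rinses and note that CPC is probably underrated.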